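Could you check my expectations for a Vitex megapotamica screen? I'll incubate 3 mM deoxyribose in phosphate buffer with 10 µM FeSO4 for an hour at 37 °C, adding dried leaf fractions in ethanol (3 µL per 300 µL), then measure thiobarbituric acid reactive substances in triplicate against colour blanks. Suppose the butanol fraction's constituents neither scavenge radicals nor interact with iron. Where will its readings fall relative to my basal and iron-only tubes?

The assay depends on Fe(II) autoxidation generating hydroxyl radicals or similar oxidants, which break deoxyribose into products that react with thiobarbituric acid. An inactive fraction should leave that process alone, but the fraction arrives with a solvent that is itself a hydroxyl radical scavenger.

Adding 3 µL of ethanol to 300 µL gives 1% by volume, or roughly 170 mM, against 3 mM deoxyribose. Their rate constants with hydroxyl radical are similar, roughly 2 and 3 × 10⁹ per molar per second, respectively. Ethanol therefore captures free radicals some 35 to 40 times faster than deoxyribose, enough to intercept over 95% under simple competition. Without EDTA, some damage may arise from iron bound to the sugar or from oxidants that ethanol intercepts less well, so actual suppression may be less complete. It should still be large. Colour blanks correct for absorbance by the extract and cannot reveal this effect.

Unless the iron-only tubes also contain ethanol, the butanol fraction should read well below them and probably near basal, appearing strongly protective despite having no activity. With a constant solvent volume, the apparent protection should be similar at every extract concentration. An iron-plus-1%-ethanol control should give the same reading and expose the artefact, but would leave little signal for detecting real protection. The better design is to dissolve the fractions in water or buffer, or evaporate the ethanol completely before adding the reagents, treating controls identically. The inactive fraction should then match the iron-only tubes.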